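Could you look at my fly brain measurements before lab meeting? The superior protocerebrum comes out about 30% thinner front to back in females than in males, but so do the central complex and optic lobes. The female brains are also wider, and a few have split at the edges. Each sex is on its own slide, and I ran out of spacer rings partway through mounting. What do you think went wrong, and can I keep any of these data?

Most likely the female slide got too few spacers and the coverslip squashed the brains. Thinning across unrelated regions, extra width and split edges all fit compression. Because each sex has its own slide, you can't separate that from a sex difference.

1. Confirm it by focusing on the slide surface and the coverslip underside beside the brains, ideally in reflection mode. A smaller gap on the female slide, matching brain thickness, settles it. If the gaps are equal and clear the tissue, check z calibration and mounting medium.
2. Drop thickness, width, shape and volume from the comparison. Rescaling won't rescue them because tissue deforms unevenly, and remounting won't reliably restore it.
3. Keep measurements from brains that had proper clearance, probably the males, as pilot data. Intact female brains may still serve for cell counts or the presence of projections.
4. Repeat with both sexes on each of at least three slides, in recorded positions, and measure blind. Aim for 10 to 15 per sex and a gap of about 200 µm. If you're out of rings, No. 1.5 coverslips (about 170 µm) glued on either side make a good bridge, provided they clear the brains.

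At lab meeting, show a side view from each slide and present it as a probable mounting artefact, with the sex comparison still open.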